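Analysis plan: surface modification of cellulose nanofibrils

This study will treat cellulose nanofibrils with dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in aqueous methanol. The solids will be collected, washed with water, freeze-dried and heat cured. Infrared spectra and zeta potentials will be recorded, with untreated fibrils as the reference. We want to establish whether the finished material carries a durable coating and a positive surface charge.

We will use pH 8 as the default reaction condition. The silane solution will be adjusted to that value, mixed for 2 h at room temperature, and stirred with the fibrils for 24 h. The customary pH 4 is a poor default because, for one kind of nanofibril at any rate, it leaves virtually no silane when washing precedes curing. Those fibrils retain silane and turn positive at pH 8.

To establish how our own stock responds, small batches at both pH values will go through the whole process and then be washed with water and ethanol. Acceptance requires a positive zeta potential together with alkyl bands near 2850 and 1467 cm⁻¹ that stand out against the reference.

Accepted material will be described as carrying wash-resistant silane, since these measurements cannot demonstrate covalent attachment. Particles of roughly 10 µm are expected at pH 8 and will be recorded.

We will adopt pH 4 only if it meets both criteria. Otherwise, production will proceed at pH 8 once that batch meets them.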